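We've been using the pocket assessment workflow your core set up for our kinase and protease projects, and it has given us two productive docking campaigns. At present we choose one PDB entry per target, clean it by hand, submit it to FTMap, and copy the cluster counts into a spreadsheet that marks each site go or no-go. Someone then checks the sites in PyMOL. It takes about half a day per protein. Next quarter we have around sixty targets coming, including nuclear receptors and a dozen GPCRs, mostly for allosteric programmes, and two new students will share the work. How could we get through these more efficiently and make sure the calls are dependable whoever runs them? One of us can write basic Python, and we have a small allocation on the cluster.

I'd script the preparation and scoring, keep a short human review, and validate the workflow on the new families first. Your kinase and protease cutoffs may not transfer to allosteric sites, which are often shallow, closed or facing lipid.

Have your Python user build one pipeline that fetches three to five structures per target in different states, cleans them with PDBFixer, aligns them, and runs fpocket or P2Rank on the cluster. Keep FTMap for hot spots, asking its maintainers about batch access, and have the script extract the counts and ranks and generate PyMOL sessions. Log versions, settings and manual edits.

Before the main run, test ten to fifteen proteins with known allosteric sites, including unbound structures and some sites that proved unproductive. Add your two successful targets, then fix the criteria for each family. For nuclear receptors, include different helix 12 positions.

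For GPCRs, remove fusion partners, add membrane boundaries from OPM and flag the orthosteric site. Don't apply the usual 16-cluster cutoff, because real allosteric pockets often fall below it, probably through competition for probes. Instead, shortlist interior and intracellular pockets that rank in the top three by FTMap or FTSite in any structure, summing adjacent hot spots in one cavity before rejecting it. Widen that limit if your known sites are missed. Both programs can underrate lipid-facing pockets, so review those separately.

Replace go or no-go with go, uncertain and no-go, so that one closed structure can't eliminate a target. Save simulation time for valuable uncertain cases.

Finally, have both students assess the same ten targets independently from a one-page checklist, and tighten it wherever they disagree. Allow about three weeks for setup, then aim for an hour of hands-on work per target.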